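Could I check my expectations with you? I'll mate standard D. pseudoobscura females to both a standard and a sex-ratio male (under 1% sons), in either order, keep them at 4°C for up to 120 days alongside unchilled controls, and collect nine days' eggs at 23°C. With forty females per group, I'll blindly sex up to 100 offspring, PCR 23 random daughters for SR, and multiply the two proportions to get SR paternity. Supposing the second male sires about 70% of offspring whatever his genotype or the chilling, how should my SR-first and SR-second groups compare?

I'd expect about 30% SR paternity when he mates first and 70% when he mates second, chilled or not. Could multiplying two proportions manufacture a difference? Daughters over offspring, times SR daughters over daughters, is simply SR daughters over offspring, and random genotyping estimates that without bias. All it misses is his sons, under 1% of his progeny in every group. SR-first broods should be about 65% daughters, 46% of them SR, giving 0.30. SR-second broods should be about 85% daughters, 82% of them SR, giving 0.70. Sampling error averaged over forty females is only a point or two, so your forty-point gap should show clearly at every chilling duration.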